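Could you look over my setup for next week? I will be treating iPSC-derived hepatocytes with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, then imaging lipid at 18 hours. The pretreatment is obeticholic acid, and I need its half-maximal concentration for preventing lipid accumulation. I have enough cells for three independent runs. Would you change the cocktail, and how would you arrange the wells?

Keep your cocktail. Heavy palmitate is a problem when you use TUDCA rescue to probe ER stress, because that response disappears at 200 µM and must be sought at 0–50 µM. You are measuring the potency of obeticholic acid, which gives a clear dose response in the full mixture.

In each run, pretreat replicate wells with a dilution series spanning both plateaus. Include cocktail-plus-vehicle and carrier controls, holding solvent and albumin constant. Measure lipid per cell, check nuclear counts for cell loss, fit a four-parameter logistic curve and report its midpoint.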